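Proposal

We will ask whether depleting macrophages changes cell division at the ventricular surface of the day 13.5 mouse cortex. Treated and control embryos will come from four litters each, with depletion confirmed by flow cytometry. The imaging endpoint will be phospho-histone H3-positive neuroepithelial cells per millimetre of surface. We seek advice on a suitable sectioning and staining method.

Review

Counting at a tissue's free edge raises the possibility that processing will wash the targets away. Macrophages on this very surface detach and pile up on the glass in cryosections, which is why their counts need thick slices covered in agarose before staining.

Such loss requires a weak attachment, however, and the cells to be imaged here belong to the epithelium itself. They are packed among their neighbours and joined to them by adherens junctions, even while dividing. They stay with the section.

I recommend the standard preparation. Fix in 4% paraformaldehyde, cryoprotect in sucrose, and mount 14 µm coronal cryosections on slides. Stain and wash normally, then count positive nuclei in the apical row at matched levels of the cortex, dividing by the length of surface examined.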